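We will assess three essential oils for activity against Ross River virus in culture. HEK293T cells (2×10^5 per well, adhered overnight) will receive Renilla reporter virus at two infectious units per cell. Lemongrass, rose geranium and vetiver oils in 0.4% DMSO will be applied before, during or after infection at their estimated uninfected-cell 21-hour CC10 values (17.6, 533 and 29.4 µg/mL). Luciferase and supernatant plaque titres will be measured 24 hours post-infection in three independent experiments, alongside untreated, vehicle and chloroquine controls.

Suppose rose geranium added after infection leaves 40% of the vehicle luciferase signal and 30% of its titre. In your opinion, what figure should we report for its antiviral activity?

Renilla signal reports how much viral gene expression has occurred in the well, while the plaque titre measures the infectious virus released. At two infectious units per cell, roughly 86% of cells should be infected at the outset, so both readings mainly reflect production by those cells. Adding oil after infection tests the steps following entry, and comparison with 0.4% DMSO accounts for the solvent.

Both readings also depend on having living cells, so it is worth asking whether a dose tolerated by uninfected cells could be killing infected ones. The dose is set to cost about 10% of viability over 21 hours, close to the exposure used here. Allowing for that loss would move the remaining signal from 40% to about 44%, and the titre from 30% to about 33%. To explain the whole result, the oil would have to remove 60 to 70% of the producing cells, six or seven times its expected toll, and do so early enough to prevent reporter and virus from accumulating. Damage from the virus itself is shared by the vehicle wells and tends to follow much of that production. A modest extra sensitivity in infected cells is possible, but it would only trim the estimate, and nothing described suggests the strong, early interaction needed to erase it.

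The two readouts also agree well. The fall in titre shows that the oil is doing more than inhibiting the luciferase enzyme, and the gap between 40% and 30% is within ordinary plaque assay variation.

Report about 60% inhibition of reporter expression and a 70% reduction in infectious yield, which is roughly 3.3-fold or 0.5 log10, for rose geranium added after infection at 533 µg/mL, its CC10. Give both relative to vehicle at 24 hours, with the spread across the three experiments. If you need one figure, use the 70% reduction in titre and describe the activity as modest.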